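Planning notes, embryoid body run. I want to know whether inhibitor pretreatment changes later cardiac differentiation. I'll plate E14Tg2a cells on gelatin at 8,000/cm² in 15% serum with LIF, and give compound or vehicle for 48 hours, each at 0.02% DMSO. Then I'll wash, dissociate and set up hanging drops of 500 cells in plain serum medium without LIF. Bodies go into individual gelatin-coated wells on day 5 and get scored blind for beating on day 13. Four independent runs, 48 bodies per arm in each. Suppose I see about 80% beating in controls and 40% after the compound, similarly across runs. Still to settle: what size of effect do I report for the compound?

If this result misled me despite healthy controls, where would I look? Probably at making the drops, because the vehicle arm cannot tell me whether 500 treated cells are equally viable. Dying cells would give smaller bodies, and size affects cardiac differentiation. However, halving the beating frequency would probably take a substantial cell loss, and nothing here suggests one. Counting live cells and noting body diameters would help explain the effect, which would still be a consequence of pretreatment.

Could compound carry over and act during differentiation? Washing, dissociation and resuspension dilute free compound by orders of magnitude, so that would require unusual retention, which I have no reason to assume. Could treated bodies simply be late? Beating usually begins around days 8 to 10, so scoring on day 13 absorbs a modest lag. A longer delay remains possible, which is a reason to state the day.

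I'll report that pretreatment reduced the proportion of bodies beating on day 13 by about 40 percentage points, from 80% to 40%, a ratio of 0.5. The confidence interval will come from the four paired run differences. That is a halving of beating incidence, which need not equal the change in cardiomyocyte yield.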